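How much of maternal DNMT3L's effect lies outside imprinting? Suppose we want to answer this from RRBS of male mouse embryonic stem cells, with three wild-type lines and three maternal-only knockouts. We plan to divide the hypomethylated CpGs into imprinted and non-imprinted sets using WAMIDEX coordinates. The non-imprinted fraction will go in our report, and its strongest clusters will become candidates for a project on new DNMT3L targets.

Start with the two alleles. Bulk methylation is (maternal + paternal) / 2. A maternal imprint gives about (100% + 0%) / 2 = 50%. Without oocyte DNMT3L, the maternal term collapses and the reading becomes very low. Little changes elsewhere in these cells, so this fall marks imprint signal adjoining a known control region, whichever side of the boundary it occupies.

Now divide the N hits into I inside the intervals, A adjoining them with that pattern, and E elsewhere. Strict overlap reports (A + E) / N as non-imprinted, overstating the fraction by A / N. At Zac1 and Grb10, A makes up about half to nearly all of the locus's hits, so known imprints would enter your list as new targets.

To recover A, test CpGs genome-wide, starting with at least 20 reads per sample, a difference of at least 25 percentage points and q ≤ 0.01. Inspect gaps and flanks, merge or extend intervals over adjoining hits showing the fall, and list each revision. Then report E / N and choose candidates from E alone.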